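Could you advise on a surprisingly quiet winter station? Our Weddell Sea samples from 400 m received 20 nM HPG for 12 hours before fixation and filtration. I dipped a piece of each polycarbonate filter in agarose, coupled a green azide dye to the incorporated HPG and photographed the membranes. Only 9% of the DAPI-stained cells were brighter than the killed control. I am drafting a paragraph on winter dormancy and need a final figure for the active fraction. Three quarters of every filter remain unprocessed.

Hold that paragraph, because your preparation could have hidden many weakly labelled cells. Early agarose about doubles the haze, and plain azide finds roughly half as many positives as the copper-chelating picolyl form.

Restain unprocessed pieces, live and killed, without agarose. Each needs 300 µl of fresh copper click mix containing 5–10 µM Alexa Fluor 488 picolyl azide, for 30 dark minutes at room temperature. Follow with three 20 ml ultrapure water washes and 10 minutes of drying at 37 °C.

Next, get the cells off the membrane, where background is around three times higher than on glass. Lay them against a thin 3% gelatine coating on a slide, dry, peel and confirm that cell numbers have held up.

Photograph 800 or more DAPI cells per replicate at a constant exposure, initially about two seconds, avoiding saturation. Count HPG signals overlapping DAPI above a limit that fewer than 2% of killed cells exceed.

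Winter activity may really be low, but support for this procedure rests on few replicates, so compare old and new preparations before deciding.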